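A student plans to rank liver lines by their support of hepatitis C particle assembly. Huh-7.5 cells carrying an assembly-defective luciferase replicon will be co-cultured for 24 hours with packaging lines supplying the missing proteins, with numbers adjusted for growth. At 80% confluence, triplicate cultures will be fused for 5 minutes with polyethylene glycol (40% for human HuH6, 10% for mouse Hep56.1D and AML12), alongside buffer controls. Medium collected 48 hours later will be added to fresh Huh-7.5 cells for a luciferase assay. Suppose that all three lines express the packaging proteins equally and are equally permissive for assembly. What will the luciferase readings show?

If I imagine this ranking coming out wrong despite clean controls, which step would have gone unseen? Particles can form only where replicon and packaging proteins share a cytoplasm, so yield depends on the number of heterokaryons. Buffer controls show that fusion is needed, but they don't measure how much occurred. Matching cell numbers and protein expression doesn't measure it either.

Could fusion differ enough to matter? Lines vary somewhat anyway, but here the human line gets 40% PEG and the mouse lines get 10%. Fusion depends steeply on concentration: around 40–50% is standard, whereas 10% generally fuses very little. I wonder whether greater toxicity at 40% could offset that, but five minutes is usually tolerated, and it would take severe cell loss to erase the advantage.

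I therefore expect HuH6 to give clearly the highest luciferase, with Hep56.1D and AML12 much lower and possibly near their buffer controls, despite equal permissiveness. That would look like a mouse assembly defect while actually reflecting the PEG treatment. I would use 40% for all three if tolerated, or titrate to matched fusion, then count heterokaryons using differently labelled partners and normalise luciferase to that count before ranking.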